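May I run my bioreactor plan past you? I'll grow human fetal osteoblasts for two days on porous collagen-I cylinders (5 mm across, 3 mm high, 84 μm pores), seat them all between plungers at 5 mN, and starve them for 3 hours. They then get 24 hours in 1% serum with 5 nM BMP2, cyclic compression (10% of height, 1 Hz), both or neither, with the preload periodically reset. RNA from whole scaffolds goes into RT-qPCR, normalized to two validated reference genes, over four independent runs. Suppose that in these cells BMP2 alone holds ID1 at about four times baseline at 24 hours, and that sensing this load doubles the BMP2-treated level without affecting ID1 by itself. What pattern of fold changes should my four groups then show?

You should see about 1 for untreated, 1 for compression alone, 4 for BMP2 alone and 8 for both. Load does nothing by itself but doubles the fourfold BMP2 response.

I do wonder whether compression could add to that by pumping BMP2 into the scaffold. That would require the unloaded cells to be short of ligand. But 84 μm pores are enormous beside the protein, and even with both ends covered, the centre is only 2.5 mm from medium. Taking a rough diffusion coefficient of 100 μm² per second, the interior should fill over several hours, well before harvest. And 5 nM is about 130 ng/ml, a generous dose for ID1 induction, so small remaining gradients should matter little at 24 hours.

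All four groups share the preload, starvation and serum, so those won't skew the comparison. I'd analyse the ΔCt values with run as a block and test the BMP2-by-load interaction. Expect normalized ID1 to appear about two cycles earlier with BMP2 and three cycles earlier with both.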